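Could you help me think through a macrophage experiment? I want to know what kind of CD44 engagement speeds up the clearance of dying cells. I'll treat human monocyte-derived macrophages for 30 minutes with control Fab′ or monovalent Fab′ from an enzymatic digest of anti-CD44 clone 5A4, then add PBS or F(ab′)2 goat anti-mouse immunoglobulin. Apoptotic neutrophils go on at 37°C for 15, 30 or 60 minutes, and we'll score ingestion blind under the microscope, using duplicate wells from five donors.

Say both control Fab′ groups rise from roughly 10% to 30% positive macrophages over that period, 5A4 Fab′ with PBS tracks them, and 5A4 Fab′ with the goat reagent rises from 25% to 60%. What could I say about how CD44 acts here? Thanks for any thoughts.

The score records macrophages that appear to contain a neutrophil, whichever receptor brought it in, so the first alternative to consider is Fc-mediated uptake. An enzymatic digest can leave some intact IgG, which could coat neutrophils or engage macrophage Fc receptors. However, enough intact 5A4 to matter should also raise uptake in the PBS arm, which tracks the controls. The goat reagent has no Fc of its own and does nothing with control Fab′, so neither reagent is a likely source of nonspecific stimulation. The response after adding it also shows that the 5A4 Fab′ still binds, making a dead fragment a poor explanation for the monovalent result.

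A second possibility is bridging. Neutrophils also carry CD44, so if free fragments remain, the goat reagent could link Fab′ on a neutrophil to Fab′ on a macrophage. To explain the whole effect, those tethers would have to produce real or apparent ingestion in an extra 30% of macrophages by an hour. Tethering would most directly give surface-bound cells and neutrophil clumps, whereas the score is ingestion, and the order of addition lets macrophage CD44 be cross-linked before any targets arrive. Bridging is therefore the less likely reading. Rinsing away unbound reagents before adding neutrophils largely removes that route, so the rinse should be explicit in the protocol, along with counting only clearly internalised cells.

The result would support the conclusion that monovalent occupancy of the 5A4 epitope is insufficient, whereas cross-linking CD44 promotes ingestion of apoptotic neutrophils without needing the antibody's Fc region. The effect is present by 15 minutes, at about 2.5-fold, and is still about twofold at 60 minutes, meaning that more macrophages have ingested a cell at each time. It would not establish that CD44 itself recognises the dying cell, identify the downstream signal, or show that a natural ligand clusters CD44 in the same way.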